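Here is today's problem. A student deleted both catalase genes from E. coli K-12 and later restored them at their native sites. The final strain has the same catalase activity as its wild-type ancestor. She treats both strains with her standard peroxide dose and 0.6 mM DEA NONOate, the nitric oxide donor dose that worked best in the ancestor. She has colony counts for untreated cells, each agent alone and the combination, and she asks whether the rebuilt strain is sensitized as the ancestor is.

Should we worry that she carried a donor dose from one strain to another? Recall when that causes trouble. High doses work well mainly because they inhibit catalase. In a cell without catalase, that benefit disappears, the respiratory effect has long since saturated, and protection by nitric oxide can cancel what remains. For such a cell, you would drop to about 0.06 mM donor and titrate both agents again.

But look at the strain she actually treated. Its catalase activity is normal. The high dose has its usual target, so her design is right, and she can analyze the counts she has.

For each strain, she divides the surviving fraction with both agents by the product of the two single-agent surviving fractions, then takes the base-ten logarithm. A negative number means sensitization. She compares those numbers between strains, using independent cultures to judge the uncertainty. If they are similarly negative, the rebuilt strain responds like its ancestor under these conditions, and her question is answered.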